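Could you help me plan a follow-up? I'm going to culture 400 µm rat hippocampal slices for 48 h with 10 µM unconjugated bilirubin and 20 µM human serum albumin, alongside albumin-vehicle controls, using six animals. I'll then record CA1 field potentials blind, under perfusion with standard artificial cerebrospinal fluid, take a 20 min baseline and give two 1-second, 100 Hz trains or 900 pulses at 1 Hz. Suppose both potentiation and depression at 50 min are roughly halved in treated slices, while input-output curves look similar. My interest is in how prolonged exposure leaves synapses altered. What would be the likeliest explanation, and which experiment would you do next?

I picture what a CA1 neuron experiences. With albumin in twofold excess, nearly all the bilirubin is bound, and the cell sees a buffered free concentration of very roughly tens of nanomolar for two days. That allows plenty of time for receptor turnover, proteolysis and altered signalling. On transfer the reservoir disappears, and the slice is perfused with bilirubin-free fluid throughout settling and the 20 minute baseline.

Could leftover bilirubin be blocking induction directly? It is lipophilic, so I would not assume that albumin-free perfusion clears the membranes. But the residue from this low free concentration would have to halve both forms of plasticity while sparing basal transmission, after its source had been removed. That demands a potent, selective acute action, which I find less likely than a cellular change accumulated over 48 hours. Lost or altered proteins, meanwhile, would readily outlast the recording.

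I also wonder about general deterioration in culture. The vehicle slices share that history, and enough additional damage to halve plasticity should usually depress the input-output curves. Their similarity argues against substantial synapse loss.

Those curves mainly report AMPA receptor transmission, whereas both 100 Hz potentiation and 1 Hz depression in CA1 depend on NMDA receptors. A simple shift in plasticity threshold would tend to favour one direction at the expense of the other, so losing both points me towards their shared induction step.

My likeliest explanation is therefore a lasting reduction in NMDA receptor number or function. I would next measure NMDA-to-AMPA current ratios in CA1 pyramidal cells after the same exposure and washout, taking the AMPA peak at −70 mV and the late NMDA component at +40 mV with inhibition blocked. I expect a lower ratio with unchanged paired-pulse facilitation. If that holds, I would measure surface and total GluN1, GluN2A and GluN2B to distinguish internalisation from receptor loss.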